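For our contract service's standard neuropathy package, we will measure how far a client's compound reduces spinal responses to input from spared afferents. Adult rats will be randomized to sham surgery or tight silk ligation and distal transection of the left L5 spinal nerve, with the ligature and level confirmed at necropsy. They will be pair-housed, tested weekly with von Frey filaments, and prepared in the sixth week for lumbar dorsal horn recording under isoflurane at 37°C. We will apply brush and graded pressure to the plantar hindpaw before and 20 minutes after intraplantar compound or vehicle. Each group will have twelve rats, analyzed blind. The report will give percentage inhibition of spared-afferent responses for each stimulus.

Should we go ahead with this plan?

The report depends on everything arriving from the paw having travelled through spared fibres, chiefly L4. Soon after L5 transection that is a safe assumption, but by the sixth week it is less so. The cell bodies survive in the ganglion, and injured rat axons can regrow at roughly 3 mm a day. With perhaps 100 to 120 mm to cover and several days' initial delay, the fastest could reach plantar skin at around five to six weeks, just when you record.

The tight ligature makes this harder, but sprouts can arise proximal to it, bypass it and enter the nearby distal stump. Finding silk at the correct level at necropsy would not exclude a fine bridge through the scar. I cannot say how many axons would complete the journey, but any that did could respond to pressure and encounter the intraplantar compound. Neither dorsal horn recording nor von Frey testing would distinguish them from spared fibres, so you risk attributing to intact afferents an effect on regenerated ones.

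The other concerns are smaller. Isoflurane dampens spinal responses, but steady anaesthesia and each rat's own baseline largely account for that. Vehicle covers injection swelling and drift over 20 minutes, and necropsy catches surgery at the wrong level. Twelve rats per group should resolve a difference of about 30 percentage points if inhibition varies between animals with a standard deviation near 25.

Go ahead, but move the recording to days 10 to 14 after surgery. Mechanical hypersensitivity is normally established by then, while even unobstructed axons would have grown only about 40 mm, leaving them well short of the skin you stimulate.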